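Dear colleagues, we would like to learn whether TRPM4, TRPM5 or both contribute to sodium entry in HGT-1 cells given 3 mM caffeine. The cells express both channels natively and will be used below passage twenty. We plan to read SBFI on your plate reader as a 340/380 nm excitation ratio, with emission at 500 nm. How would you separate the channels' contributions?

Most people worry first about uneven dye loading, but your ratio measurement largely cancels that.

The harder part is assigning a shared signal to individual proteins in cells that have many ways to produce it. The tempting tool is an inhibitor, but whatever else it touches gets entered under its target's name. Developmental biologists meet this with Smad6, which inhibits BMP signalling in sea urchin embryos. A little extra also shuts down responses to Nodal, probably because the pathways use similar components.

For you, the tempting inhibitor would be TPPO, against TRPM5. At 500 μM in these cells, it raises the ratio about as much as your caffeine will, and adding both roughly doubles the response. Action on other channels is suspected but unproven. You could wrongly exclude TRPM5, even though knocking it down takes away most of the response. Nicotine is confounded by lowering resting sodium, and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.

We therefore recommend building the experiment around knockdown. Silence each channel separately, with mock and non-targeting controls, and check transcripts by qPCR. Give every group vehicle and caffeine, and compare at 30 minutes. Caffeine adds only about 4%, so allow six wells per condition and at least four independent experiments. From the ratios, calculate response as R(caffeine)/R(vehicle) − 1, and inhibition as 1 − response(knockdown)/response(control).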